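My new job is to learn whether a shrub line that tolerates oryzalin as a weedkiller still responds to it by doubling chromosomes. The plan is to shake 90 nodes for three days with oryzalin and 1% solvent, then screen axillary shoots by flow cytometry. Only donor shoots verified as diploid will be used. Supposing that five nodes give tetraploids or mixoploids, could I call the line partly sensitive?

The obvious objection is that the polyploids were there beforehand, but verifying every donor answers that well enough.

What bothers me more is that a before-and-after comparison takes in everything I do to the tissue. A vehicle can act on cells in its own right, and its passenger then gets the credit. Mouse blood progenitors offer an example: the lipid-protein disks used to bring them a signalling protein raise cell numbers even with nothing aboard, for reasons still unknown.

My vehicle is three days of tumbling in medium and solvent. If that can double a genome, a completely unresponsive line could give me five polyploids. I'd report sensitivity that doesn't exist, and we might spend months trying to explain it.

Shaking with solvent can indeed give tetraploids and mixoploids without an antimitotic, even in axillary shoots of diploid plants, perhaps through stress. I only know that for one species, but five in 90 is low enough to be background. On that result alone I'd have to leave sensitivity undecided. I'll add 90 nodes of this line in solvent only, shaken and subcultured alongside the rest. Beyond counting survivors, I'll measure ploidy in one shoot from each, and call the line sensitive only if the oryzalin group yields significantly more by Fisher's exact test.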